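A gel band shift is supposed to show how much SpyCatcher protein has bonded to its partner, SpyTag, by a chosen time. If boiled samples are stored, however, leftover partners can apparently continue joining, possibly after refolding, and coupling is overstated.

A plasma profile is supposed to show which drug metabolites were circulating. During prolonged preparation, a fragile one can disappear, probably by conversion into another. Both measurements assign to the moment of sampling something that arose afterwards.

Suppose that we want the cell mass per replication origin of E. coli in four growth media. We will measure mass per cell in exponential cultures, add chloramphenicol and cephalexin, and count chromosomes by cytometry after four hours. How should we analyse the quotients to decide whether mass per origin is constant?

Before choosing a statistical test, ask when the denominator was set. The runout resembles the storage or preparation period, and cells about to initiate resemble the material still able to react. Chloramphenicol arrests translation rapidly, but can let those cells fire when rifampicin would not, probably because transcription goes on. Despite clean peaks, origins may read a quarter high, making mass per origin a fifth low. If the excess varies with medium, it could create a trend.

Prompt processing suits gels and plasma, but a runout needs its hours, so change the drug. Calculate the quotients from cultures given rifampicin (300 µg/ml) with cephalexin (36 µg/ml). Since the bias is not found everywhere, compare both drugs on a split culture in each medium. Apply no blanket correction, and treat chloramphenicol counts as upper bounds on origins.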